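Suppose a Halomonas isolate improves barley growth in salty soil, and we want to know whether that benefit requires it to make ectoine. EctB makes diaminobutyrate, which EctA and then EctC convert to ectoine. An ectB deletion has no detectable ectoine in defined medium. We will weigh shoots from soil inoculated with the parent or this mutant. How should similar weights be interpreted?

Ectoine production requires both diaminobutyrate and working conversion enzymes. The available diaminobutyrate is the amount made inside plus the amount taken up.

Deleting ectB removes the first term. Defined medium without the intermediate removes the second, so production stops. In soil, the second term is unknown. Similar weights therefore fit either dispensable ectoine or continued production.

Blocking conversion removes the route from both sources. It follows that we should delete the later-acting ectA in frame, in the same parent, and compare all three strains on barley.

To test uptake and conversion, culture each with non-inhibitory diaminobutyrate, alongside solvent and intermediate-only controls, measuring ectoine and salt tolerance. Such bypass is known for DAPG in a Pseudomonas strain lacking GacA, and needs checking here.

If both deletions reduce the benefit, internal synthesis is likely. If neither does, the isolate's production is probably dispensable. If only ectA matters and feeding rescues only ectB, suspect outside supply, then complement ectA, compare colonization and measure both compounds in soil. Without the ectA comparison, we report the question as unresolved.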